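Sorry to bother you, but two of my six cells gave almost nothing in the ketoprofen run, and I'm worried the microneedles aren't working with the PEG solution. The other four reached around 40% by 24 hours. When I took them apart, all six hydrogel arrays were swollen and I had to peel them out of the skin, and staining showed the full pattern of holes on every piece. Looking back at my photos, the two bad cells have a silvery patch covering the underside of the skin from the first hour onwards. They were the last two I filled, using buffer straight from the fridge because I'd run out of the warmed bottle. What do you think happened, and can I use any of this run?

Those two cells almost certainly had air trapped under the skin. Cold buffer holds more dissolved gas and releases it as it warms, and the resulting bubble looks silvery and cuts the skin off from the receiver. Air caught during filling would do the same, but the fridge buffer fits very well. Your microneedles seem to be working with the PEG solution, since all six inserted and swelled, and four delivered around 40%.

You can use the four good cells, provided their photos show no similar patches and their curves look sensible. Report them as n = 4, and state that two were excluded because air was visible under the skin from the first hour. That is a documented physical fault, so exclusion is justified. Keep the photos and show the two excluded curves separately, but don't try to correct them, because you can't know how much skin was in contact with the buffer.

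Next time, prepare about half as much buffer again as you need for filling and sample replacement. Degas it by vacuum filtration or 10 to 15 minutes of sonication, then keep it capped at bath temperature, usually 37 °C. Fill each receiver until the liquid domes slightly, lower the skin on from one edge, and let the cells equilibrate for 30 minutes. Check underneath with a torch before dosing and at every sample. If a bubble appears, tilt the cell to run it out through the side arm, top up and note the time. Replacing samples slowly through a long needle or fine tubing also helps keep air out.

If you need six replicates, run the replacements with the same formulation and array batch, ideally with a spare cell. Should one still read low without a bubble, extract its array and skin to see where the ketoprofen stopped. There is no reason to change the formulation on the strength of this run.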